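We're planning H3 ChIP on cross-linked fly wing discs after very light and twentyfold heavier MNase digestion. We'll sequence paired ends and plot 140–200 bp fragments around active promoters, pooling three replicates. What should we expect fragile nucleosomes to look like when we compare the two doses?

You are recognising your target by one property of its standard form, and that undercounts any variant lacking the property. People who list only perfect motif matches for a phospho-antibody similarly miss partial matches that it really detects.

Here the property is intact length, which fragile nucleosomes lose even in a very light digest. Expect a trough at both doses, falsely suggesting that those promoters are unoccupied.

To see the particles, plot fragments under 140 bp by themselves, since adding them to the longer ones hides their signal. Normalize to the short-fragment total for each dose. A fragile nucleosome should appear as a light-digest peak within the trough. Check that it fades in the heavy digest, where short fragments should instead follow the ordinary nucleosome array.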